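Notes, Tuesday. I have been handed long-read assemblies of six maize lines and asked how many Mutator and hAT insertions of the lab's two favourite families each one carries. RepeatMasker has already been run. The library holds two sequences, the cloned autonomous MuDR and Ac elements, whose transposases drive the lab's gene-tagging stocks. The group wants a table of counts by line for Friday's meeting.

These rows arise when RepeatMasker finds DNA resembling a library sequence and copies that sequence's classification onto the match. My totals will therefore be as well classified as the entries behind them.

When does that go wrong? It happens when a consensus has been given a superfamily name without a transposase to justify it, as with some vertebrate Mutator entries. Every copy then lands in the wrong column, whatever score cutoff I choose. With entries like those, I would translate each consensus and check its catalytic DDE domain against trusted proteins before counting.

Here, though, the only entries are MuDR and Ac. They encode working transposases and are founding members of Mutator and hAT respectively. They are the very references I would use to test something else, so there is no doubtful label to resolve.

I will count directly. I'll apply the same score and length filters to all six assemblies, join fragments belonging to one insertion, and total the insertions by line. The columns will be headed "MuDR-related (Mutator)" and "Ac-related (hAT)".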